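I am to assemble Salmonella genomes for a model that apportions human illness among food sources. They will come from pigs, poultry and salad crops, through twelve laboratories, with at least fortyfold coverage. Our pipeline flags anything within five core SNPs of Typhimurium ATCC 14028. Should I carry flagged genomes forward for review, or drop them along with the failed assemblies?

Dropping them would mean inferring where something came from by its resemblance to a standard. That works only if the standard's close relatives all live in laboratories. A strain shipped everywhere can also have descendants outside, possibly because it escapes repeatedly and each escape dies out before changing much.

ATCC 14028 does have such descendants, in livestock and produce as well as patients. The flag would catch them together with any bench contaminants, so deletion could strip real observations from a food source and hide its contribution.

I'll carry them forward, since a near-exact match doesn't establish contamination. Tightening the threshold won't help when field isolates can match stocks exactly. For each flagged genome, I'll ask every handling laboratory which controls it used and when. I'll search the whole assembly for engineered markers, which indicate laboratory origin, and new natural plasmids or prophages, which favour time outside. Usually I'll find neither, and that settles nothing. I'll also verify the sources of its closest relatives and request reculture of any retained sample. Genomes stay in, marked as unresolved, unless independent evidence indicates contamination.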